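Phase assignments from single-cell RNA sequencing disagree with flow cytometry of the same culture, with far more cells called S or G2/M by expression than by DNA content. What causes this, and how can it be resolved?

Usually the expression calls are too generous, because the scores are relative. Seurat, for example, calls a cell S or G2/M whenever either score exceeds zero, however slightly. These are the causes to check, likeliest first:

1. The threshold is turning noise into calls. Plot S against G2/M scores. If the excess cells sit near zero with little TOP2A, MKI67 or RRM2, raise the cutoffs using a noncycling reference population.
2. RNA and DNA mark different boundaries. Replication genes rise in late G1, and mitotic transcripts linger after division. Use a continuous position, such as tricycle's for mammalian cells, and leave borderline cells unassigned.
3. Flow is undercounting S. Early S cells hide in the G1 peak, so replace manual gates with a Watson or Dean-Jett-Fox fit.
4. Processing has changed the population. UMI cutoffs can discard small G1 cells, while doublets and ambient RNA add cycle transcripts. Compare fractions with looser UMI filtering, doublet removal and ambient correction.

Start with the score plot, which takes minutes. If reanalysis leaves a gap, pulse with 10 µM EdU for 30 minutes and measure it against DNA content under matching culture conditions, adding phospho-histone H3 for mitosis. Many EdU-positive cells within the G1 peak mean flow was undercounting. Otherwise, trust flow for proportions and use expression to order cells.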